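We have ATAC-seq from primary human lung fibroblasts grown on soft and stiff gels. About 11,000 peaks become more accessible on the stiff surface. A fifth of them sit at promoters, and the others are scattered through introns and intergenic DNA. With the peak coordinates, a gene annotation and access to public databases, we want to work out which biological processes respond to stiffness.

Start with how a peak arises. Transposase enters open DNA, so a peak locates a possible regulatory element without naming its target. At a promoter, the target is usually adjacent. Therefore, assign peaks within 5 kb of a transcription start site to the nearest gene.

An enhancer can reach past intervening genes, so distance alone will misassign some remaining peaks. Active enhancers are accessible and often transcribed, which lets us locate them by pooling DNase hypersensitive sites and CAGE enhancers across cell types. Subtract the promoter windows, and otherwise keep the original boundaries. Extending elements to 1 kb lends their targets to flanking DNA and hurts far more often than it helps.

Enhancers also touch their targets and vary in activity with them. Therefore, take the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations. Give a peak in a linked enhancer all of that enhancer's targets.

The decisive step follows from how those catalogs arise. A link is recorded only if an experiment happened to detect it, so many working enhancers have none. Deleting their peaks removes real signal and forfeits the advantage of using links. Proximity still carries information about these peaks, so assign every unlinked distal peak to the nearest start site. Every position in the genome now has a gene.

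Genes consequently own unequal amounts of sequence, and larger territories collect more peaks by chance. Test enrichment with Poly-Enrich, supplying this map so that it adjusts for assigned length.

Expect a clear gain over distance alone for distal peaks, and a modest one with promoters included. Keep the promoters here, since the question concerns the whole stiffness response. The added sensitivity brings some false links, so a claim about one particular enhancer needs stricter evidence from fibroblasts.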